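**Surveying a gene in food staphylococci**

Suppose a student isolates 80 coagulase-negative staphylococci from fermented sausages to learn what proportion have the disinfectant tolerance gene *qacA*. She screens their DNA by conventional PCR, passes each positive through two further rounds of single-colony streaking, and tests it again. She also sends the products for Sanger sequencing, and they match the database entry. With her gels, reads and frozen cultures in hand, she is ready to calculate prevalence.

Her numerator must count isolates with about one or more gene copies per genome, which none of her checks measures. Template a thousandfold to a millionfold scarcer can give a repeatable band with the correct sequence, and can remain detectable through five colony passages.

She should extract DNA from early purified cultures and assay equal amounts by replicate qPCR for *qacA* and single-copy *tuf*, alongside a verified carrier, a noncarrier and an extraction blank. After checking melting curves, she obtains each amplification factor, E = 10^(−1/slope), from Cq plotted against log10 template. With ΔCq defined as the carrier's value minus the isolate's, relative abundance is

R = E_qacA^ΔCq_qacA / E_tuf^ΔCq_tuf.

Carriers cluster near 1, allowing for plasmid copy number, and stable ones stay there over about five passages. Signals near or below 0.001, roughly ten or more cycles late, are traces and stay out of the numerator. Intermediate values require testing several colonies.

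The evidence behind these boundaries is narrow, so she should verify representative and ambiguous isolates by genome sequencing.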